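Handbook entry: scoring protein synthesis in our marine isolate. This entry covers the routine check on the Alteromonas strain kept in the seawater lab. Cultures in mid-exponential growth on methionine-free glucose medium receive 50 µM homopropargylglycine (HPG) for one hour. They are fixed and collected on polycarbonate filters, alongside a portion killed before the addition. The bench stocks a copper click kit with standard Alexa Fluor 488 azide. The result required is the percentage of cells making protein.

A cell scores as active only when its fluorescence clears the background. That margin is narrow in sluggish natural communities given nanomolar HPG, which call for picolyl azide, clicking before any agarose embedding and often transfer to gelatine-coated glass. These cultures are growing exponentially on micromolar HPG with no added methionine competing, so they should be bright. Use the ordinary procedure.

1. Cut wedges from the live and killed filters. The killed cells show how much fluorescence appears without protein synthesis.
2. Click with the standard azide in fresh mixture for 30 minutes in darkness. Heavily labelled cells will bind ample dye, and freshness keeps the copper catalyst active.
3. Wash three times in ultrapure water to remove free dye, then dry and stain with DAPI.
4. Image directly on the membrane at one unsaturated exposure. Transfer would risk losing cells for little gain.
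5. Score at least 800 DAPI-stained cells per replicate, with a threshold that leaves under 2% of killed cells positive. Report the percentage that also show HPG signal.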